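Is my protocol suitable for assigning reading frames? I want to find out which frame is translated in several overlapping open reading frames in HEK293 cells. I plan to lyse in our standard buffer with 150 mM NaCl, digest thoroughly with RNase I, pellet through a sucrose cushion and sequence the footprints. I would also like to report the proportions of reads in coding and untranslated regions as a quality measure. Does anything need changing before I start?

Your protocol suits the job. The preparation that calls for extra care is mild digestion with micrococcal nuclease (MNase) in high salt. In human U2OS cells, that gives a larger share of 3′ untranslated region reads at 350 mM salt than at 100 mM, up to about a fifth or a quarter of mRNA reads. Labs disagree in their results on this, so anyone using that preparation should check it in their own cells. It also obscures the reading frame.

You are digesting thoroughly with RNase I at ordinary salt, so those conditions never occur in your experiment. Yours is the standard way to obtain footprints with ends sharp enough to reveal the frame in human cells.

Treat all lysates alike. After mapping, group the reads by length, calibrate the P-site offset for each length at annotated start codons, and confirm three-nucleotide periodicity in known coding regions. Report the regional proportions as usual, and use the read lengths with clear periodicity to assign frames in your overlapping regions.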